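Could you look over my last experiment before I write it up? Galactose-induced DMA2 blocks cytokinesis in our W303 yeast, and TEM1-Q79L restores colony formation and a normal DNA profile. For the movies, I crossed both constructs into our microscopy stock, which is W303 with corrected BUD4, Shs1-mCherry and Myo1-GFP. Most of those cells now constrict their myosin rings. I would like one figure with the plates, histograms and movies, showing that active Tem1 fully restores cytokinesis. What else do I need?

Your figure would join results from two genotypes that respond differently. Ordinary W303 makes a truncated form of Bud4, the protein that stabilizes split septin rings. Under excess Dma2, hyperactive Tem1 restores septin clearance and proliferation with either allele, but restores division by cytometry only with the truncation. The cells you filmed may therefore not be dividing on time. Moving everything into the microscopy stock would instead understate the rescue.

Make control, GAL-DMA2, TEM1-Q79L and double strains with each BUD4 allele, using identical tags. Spot all eight and, most importantly, measure DNA content in all eight. Add galactose 30 minutes before G1 release and sample into the second cycle. A returning 1C peak means division, while rising 4C means replication without separation.

Film the four corrected strains and at least the truncated GAL-DMA2 and double strains every two minutes. Call each collar split, cleared or persistent, and record constriction separately.

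Confirm that DMA2 alone causes the defect with each allele. Then give the figure one column per allele, with rows for clearance, constriction, division and growth.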